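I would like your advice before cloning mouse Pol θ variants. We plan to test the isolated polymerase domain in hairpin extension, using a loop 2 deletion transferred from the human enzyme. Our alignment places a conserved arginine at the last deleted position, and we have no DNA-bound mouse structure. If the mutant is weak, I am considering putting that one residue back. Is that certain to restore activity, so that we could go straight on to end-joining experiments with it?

A weak extension signal from a deletion reflects everything the cut removed, including any primer contact at its edge. With only that mutant, you could blame the loop for the loss of one residue, and neither binding data nor another substrate would expose the mistake.

No, rescue is not certain. Restoring the boundary arginine returns hairpin extension to about wild type in the isolated barramundi domain. Mouse may behave similarly, but you need to test it, and some loop bodies do matter.

Make the transferred deletion, the arginine add-back and an interior deletion that spares both conserved edges. Titrate them together against wild type, starting with 0.5–500 nM enzyme. Full rescue assigns the defect to the boundary, while partial rescue means both parts may contribute. If nothing recovers, check folding and try a smaller interior cut. Credit the body only when hinge-sparing deletions and point mutations within it both impair folded protein.

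Hairpin rescue would not establish dispensability for end joining, so take the whole set into that assay too.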